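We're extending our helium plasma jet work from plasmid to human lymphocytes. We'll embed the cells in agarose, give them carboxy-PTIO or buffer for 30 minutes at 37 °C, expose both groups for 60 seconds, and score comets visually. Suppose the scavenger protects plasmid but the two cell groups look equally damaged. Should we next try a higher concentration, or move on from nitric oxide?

Both options assume that the additive can only take damage away. Yet anything given to living cells may also injure them, and when the assay counts both injuries together, the harm added can hide the harm prevented. A cell-free test gives no warning, because it has no metabolism, membranes or nucleases.

Your scavenger group would get two treatments and one score. If carboxy-PTIO makes comets, dropping nitric oxide could discard a real contributor, and raising the dose could make matters worse.

This compound can in fact give about 60% visually scored damage in embedded lymphocytes without any plasma, and exposure then leaves the score unchanged. The mechanism is unknown, and other laboratories find it harmless or protective in different cells and assays, so check yours.

Your next experiment should therefore leave the jet off. Give lymphocytes the scavenger, its solvent, buffer or a positive control, with your planned concentration, embedding and warm incubation. If the scavenger exceeds buffer by more than replicate variation, lower the dose or shorten the incubation, and confirm that it still protects plasmid. Replace it if no condition is both harmless and effective. Then run scavenger and vehicle at zero and several exposure times, in three independent experiments. Only if those curves coincide from zero onward should you investigate poor uptake, depletion or an uninvolved target.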